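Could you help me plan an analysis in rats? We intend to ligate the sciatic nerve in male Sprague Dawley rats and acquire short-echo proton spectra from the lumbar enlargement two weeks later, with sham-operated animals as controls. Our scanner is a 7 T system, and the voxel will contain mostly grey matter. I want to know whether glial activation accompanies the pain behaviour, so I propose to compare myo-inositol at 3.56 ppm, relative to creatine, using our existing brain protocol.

Your voxel sits in spinal grey matter, where glycine is abundant, and glycine's singlet overlaps myo-inositol at 3.56 ppm. A brain protocol that omits it can count it as myo-inositol. In female mouse lumbar cord at 9.4 T, fitted glycine rises by roughly 30% at peak experimental autoimmune encephalomyelitis (EAE), while myo-inositol usually becomes unmeasurable and could be rising too. Whether anything similar happens in nerve-injured male rats at 7 T is an open question, so pilot these steps in both groups.

1. Simulate a basis set for your field and sequence that contains both glycine and myo-inositol.

2. Aim for an echo time of 14 ms, at which both can be fitted in healthy mouse cord. An extra scan at 30 ms may support the glycine assignment, but myo-inositol fits too poorly there in mice to rule out a rise.

3. Begin with a fitting range of 0.2 to 4.2 ppm, which includes myo-inositol's 4.06 ppm resonance. Reject estimates whose fit standard deviation exceeds 15%. These are serviceable settings with no proven edge over others.

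4. Count the rejections in each group. If most ligated rats lose their myo-inositol estimate, you cannot call it unchanged. The 4.06 ppm signal will not settle that either, because it is weak and adjacent to lactate.

5. Fit every spectrum with and without glycine and compare the residuals. Also inspect the correlation between the two estimates. A strong negative correlation means that the fit is trading one for the other, even when the residual is flat.

6. If glycine improves the fit, is reliable and separable in both groups, and increases, describe the change as probably glycine. If they will not separate, or you have only peak areas, report glycine plus myo-inositol.

Save tissue for an assay if you need each compound's individual change, and answer the glial question with staining.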